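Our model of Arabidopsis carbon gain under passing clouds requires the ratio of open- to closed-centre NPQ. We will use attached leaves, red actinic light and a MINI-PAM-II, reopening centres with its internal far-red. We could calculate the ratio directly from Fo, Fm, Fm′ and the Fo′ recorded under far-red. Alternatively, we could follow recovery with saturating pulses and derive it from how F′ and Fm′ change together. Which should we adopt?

Review: The options differ in how much they rely on a tiny difference between two instrument configurations. When an accessory runs for one reading and not for its reference, any influence it has on the instrument enters that difference in full. A trivial fraction of the signal can be a large fraction of the answer.

The first option is exposed in just this way. Internal far-red can increase the measuring-light intensity, so that Fo′ is overstated relative to Fo. If the true drop were about 7%, a 2% increase would conceal over a quarter of the open-centre NPQ. Your model would then make lingering quenching look too cheap in the shade.

I favour the second option, where a small scaling error changes the slope only slightly. Give a pulse every 30 seconds for five minutes of recovery, taking F′ immediately before it and Fm′ during it. Divide anything recorded under far-red by the on/off signal ratio of an inert fluorescent standard, then subtract photosystem I fluorescence from all readings. For each leaf, regress Fm/F′ − 1 on Fm/Fm′ − 1, leaving out points under actinic light because centres must be almost fully and equally open. The slope estimates your parameter, and the direct calculation, once corrected for far-red, should agree with it.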